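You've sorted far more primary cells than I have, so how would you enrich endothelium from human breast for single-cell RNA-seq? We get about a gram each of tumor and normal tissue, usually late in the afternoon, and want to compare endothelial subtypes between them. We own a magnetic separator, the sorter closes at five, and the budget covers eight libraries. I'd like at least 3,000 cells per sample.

I would hold the tissue overnight, then use magnetic CD45 depletion and CD31 enrichment, spending your eight libraries on four matched pairs. Moderate purity is enough because you can remove contaminants computationally.

1. Store both tissues as roughly 5 mm pieces in tissue storage solution at 4°C, ideally for under 18 hours.
2. Trim obvious fat, mince, and digest in 2 mg/mL collagenase with 0.1 mg/mL DNase I at 37°C for 45 to 60 minutes, treating both identically.
3. Spin at 300 g, discard the fat, filter through 70 and 40 µm strainers, and lyse red cells.
4. Deplete CD45 cells first, since many leukocytes carry CD31, then select with CD31 microbeads.
5. Aim for over 80% viability and load for 8,000 recovered cells, which gives about 4,000 endothelial cells at 50% purity before quality filtering.

Rehearse on spare tissue and check yield and purity by flow, as fatty normal breast is likeliest to fall short. If purity is below 50%, add a second column or sort live CD45-negative, EpCAM-negative, CD31-positive cells that morning, including dim ones. If yield is low, redigest the strainer residue and load everything.

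Normal lobular capillaries can be CD36-positive but CD31-dim, so beads may lose them and skew your comparison. This varies between labs, so check each rehearsal flow-through for cells carrying both CD36 and VE-cadherin. If many escape, select with CD31 and CD36 beads together in both tissues and remove the accompanying pericytes computationally.

Avoid CD34 selection, which can underrepresent lymphatics. Compare subtypes within patients, using paired pseudobulk analysis for expression.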